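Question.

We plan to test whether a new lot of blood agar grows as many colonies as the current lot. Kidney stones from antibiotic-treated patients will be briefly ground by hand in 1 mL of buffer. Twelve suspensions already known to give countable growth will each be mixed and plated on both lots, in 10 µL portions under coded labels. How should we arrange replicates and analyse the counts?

Model answer.

Reader bias is dealt with by the coding. More interesting is that the inoculum comes from a partly broken solid, which can retain its contents and depress counts. Stone cultures can sit so near the detection limit that brief grinding misses about a quarter of positives, probably through trapping. One short bead beating appears to free more cells than it kills.

Such a loss misleads when the question concerns what the stone held. This question concerns the agar, and both lots receive the same suspension. Any cells left in the grit are withheld from both alike.

Keep the hand grinding. Spread, for example, three plates per lot from each suspension, alternating lots, and incubate them together for 48–72 hours. Calculate one log ratio of mean counts per suspension, and report the average of the twelve with its confidence interval. Incomplete release from the stones does not favour either lot.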